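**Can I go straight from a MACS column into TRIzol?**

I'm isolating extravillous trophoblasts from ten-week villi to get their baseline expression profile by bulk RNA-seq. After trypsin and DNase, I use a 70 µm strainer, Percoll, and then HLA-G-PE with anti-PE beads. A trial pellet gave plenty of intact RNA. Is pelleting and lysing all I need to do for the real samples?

**Best answer:** Look at what you have eluted first. Digestion breaks the syncytiotrophoblast into fragments that stain dimly for HLA-G and can travel through your whole workflow. Their RNA can be perfectly intact, so a quality trace won't warn you, but it will inflate syncytial genes in your profile. Repeating the column may just bind them again.

Keep the eluate cold, add Hoechst to a little of it and score a few hundred objects on a microscope. You are looking for bodies around 25–80 µm wide containing multiple nuclei. Then spread the rest in a dish and lift those out with a micropipette, keeping the smaller, single-nucleus cells. If there are too many, test a strainer near 20 µm, though it may cost you larger cells. Recount, wash in cold PBS and add TRIzol immediately.

Extract the removed fragments too. Your cleaned cells should have much lower CGB-family expression than they do, along with strong HLA-G and MMP2. There isn't much published on this, and filtration is unvalidated, so rely on your own counts from each digest.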